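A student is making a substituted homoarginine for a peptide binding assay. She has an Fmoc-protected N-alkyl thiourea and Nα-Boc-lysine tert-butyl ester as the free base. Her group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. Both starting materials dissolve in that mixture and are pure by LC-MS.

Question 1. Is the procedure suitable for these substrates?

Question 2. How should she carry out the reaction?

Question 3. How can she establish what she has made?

**Answer 1.** The free side-chain nitrogen of lysine is a primary amine, so the usual procedure is suitable. Iodine and base convert the thiourea into a carbodiimide, which a primary amine captures well in the presence of TMP. Trouble arises with a secondary partner, such as a morpholino ring NH. In that case TMP competes despite its bulk, its adducts dominate the side products, and a large excess of N-ethylmorpholine should be used instead. Her substrate gives her no reason to make that change.

**Answer 2.** She should begin with a small batch, as with any new substrate. The amounts below are starting points.

1. Dissolve 0.11 mmol of the lysine derivative in 2–4 mL of the dry solvent mixture.
2. Add 0.12 mmol of iodine, which is 30 mg.
3. Add TMP at the loading in her group's procedure.
4. Introduce 0.10 mmol of the thiourea.
5. Stir at room temperature and take samples after 15, 30 and 60 minutes, continuing if thiourea remains.
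6. Evaporate the solvent, take up the residue in ethyl acetate, and wash with aqueous thiosulfate to remove leftover iodine.
7. Dry and concentrate the organic layer, then purify the product.

**Answer 3.** She should identify the product by mass, because the thiourea can vanish without coupling to lysine. The desired neutral mass is the sum of the two starting masses minus 33.99 Da, corresponding to loss of hydrogen sulfide. Its singly protonated ion will appear about 1.01 higher.

A species 15.98 Da below the thiourea is the urea and calls for drier conditions. One 222.07 Da below the product has lost Fmoc. She can also inspect the same trace for a TMP adduct, 107.16 Da above the thiourea, although it is not expected to matter here. Once the product is confirmed and the yield is acceptable, she can scale up with TMP.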